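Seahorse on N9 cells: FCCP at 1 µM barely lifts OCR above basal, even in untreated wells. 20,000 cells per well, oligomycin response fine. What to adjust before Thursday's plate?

Titrate the FCCP first, since 1 µM could be too little or already inhibitory. Before Thursday, test 0.25, 0.5, 1, 2 and 4 µM after oligomycin, using a fresh aliquot, and take the lowest dose giving a sustained maximum. A spike followed by a fall suggests too much.

- Use 10 mM glucose, 1 mM pyruvate and 2 mM glutamine at pH 7.4. Omit serum and BSA, which bind FCCP.
- Include wells without oligomycin, because it can suppress the subsequent maximum.
- Keep 20,000 cells if they're subconfluent and basal OCR is roughly 50 to 150 pmol/min on a 96-well plate.

Without a spare plate, titrate in Thursday's untreated wells. If every dose stays flat, try BAM15. If that's flat too, your cells may simply have little spare capacity.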